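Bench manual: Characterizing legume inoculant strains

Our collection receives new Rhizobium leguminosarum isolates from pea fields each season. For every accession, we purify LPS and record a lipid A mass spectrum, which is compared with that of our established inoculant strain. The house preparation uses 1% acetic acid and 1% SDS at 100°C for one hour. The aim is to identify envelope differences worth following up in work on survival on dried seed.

A lipid A spectrum shows what was released and says almost nothing about LPS that remained whole. Because release can vary within a species, a tidy spectrum may misrepresent an accession. How often this happens is unknown, so test each one.

1. Digest spare LPS by the house method beside a proven strain, which controls for faulty reagents.
2. Silver-stain an SDS-PAGE gel carrying matched digested and undigested loads, plus a tenth-strength undigested load. Intact LPS bands weaker than that last lane indicate roughly 90% cleavage or better.
3. If cleavage falls short, increase both reagents to 2%, then 4% as needed. Sample hourly over four hours at 100°C to locate the mildest sufficient treatment, and use it for that accession only.
4. Corroborate escalated spectra with a fresh LPS preparation heated in 1 M acetic acid (100°C, 1.5 to 4 hours), since the method could shape the profile.
5. Give the proven strain both standard and stronger treatments to expose losses of phosphate (80 Da), other substituents or acyl chains.
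6. File the conditions with each spectrum so that later comparisons are fair.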